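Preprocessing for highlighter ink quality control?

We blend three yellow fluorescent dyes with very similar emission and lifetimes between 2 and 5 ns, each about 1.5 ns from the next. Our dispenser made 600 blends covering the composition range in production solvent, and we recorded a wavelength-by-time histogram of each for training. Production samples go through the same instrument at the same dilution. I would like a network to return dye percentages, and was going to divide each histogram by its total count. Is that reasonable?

Dividing by the total is the standard choice, and its weakness is that it preserves small spectral differences that may be unreliable. That matters when similar dyes are measured separately and their recordings are added to create the training set. The network learns spectral details of those sums, then misreads the slight departures of real mixtures as changes in composition. The remedy there is to remove faint channels and scale each remaining decay to its own peak.

You, however, dispensed and measured your training blends. Whatever mixing does to the spectra is already in the examples, attached to the correct percentages. There is no transfer from summed references to real ink to go wrong.

So carry on. Subtract background, divide each histogram by its total, flatten it, and train against the dispensed fractions. Hold out entire blends for testing, keeping any repeat readings together, and preferably include some measured on another day. Because those test blends are real, their errors are a meaningful guide to performance on production samples.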